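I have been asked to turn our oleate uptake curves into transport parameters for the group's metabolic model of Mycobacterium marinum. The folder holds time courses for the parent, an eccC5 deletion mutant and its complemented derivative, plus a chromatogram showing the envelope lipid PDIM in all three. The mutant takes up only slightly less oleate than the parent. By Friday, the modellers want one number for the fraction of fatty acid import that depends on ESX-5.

The usual route would be to accept the PDIM band as proof of a sound envelope and calculate from the mutant-to-parent ratio, but that band excludes only one cause of leakiness. Since eccC5 is normally essential and becomes dispensable when the outer membrane leaks, recovering this mutant favoured cells with unrelated envelope damage. If oleate enters through such a defect, my number could badly understate the role of ESX-5.

Before fitting anything, I need to measure the barrier. I will grow the exact parent, the mutant and the complemented strain together, adding an MspA porin-expressing strain as a leaky control if we have one. At an OD600 of 1.0, I will dilute each tenfold into 0.5% agar at 37°C and pour 10 ml per 7H10 plate. Each plate gets a disc with 200 µg ampicillin and 25 µg clavulanic acid, which blocks the native beta-lactamase. Both act in the periplasm, so sensitivity reports outer membrane passage. Once the lawns are continuous, I will calculate inhibition areas as π × (diameter/2)², in at least triplicate. With no established cutoff, my yardsticks are replicate scatter and the leaky control.

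The complemented strain matters most, because it has the gene back in the mutant's background. If it and the mutant are both hypersensitive, I will check that PE_PGRS secretion is restored. If so, a secondary defect is likely. I could then report only the uptake difference that complementation reverses, for that background alone, and the modellers should not use it as a wild-type parameter.

If both match the parent, the stocks pass, though I must confirm that such an unexpectedly viable mutant really lacks the gene. Hypersensitivity in the mutant alone would, surprisingly, implicate eccC5 itself.

Slow growth or altered peptidoglycan can also widen zones, so I will follow up anything borderline with ethidium bromide uptake. Even a pass leaves other secondary mutations possible.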